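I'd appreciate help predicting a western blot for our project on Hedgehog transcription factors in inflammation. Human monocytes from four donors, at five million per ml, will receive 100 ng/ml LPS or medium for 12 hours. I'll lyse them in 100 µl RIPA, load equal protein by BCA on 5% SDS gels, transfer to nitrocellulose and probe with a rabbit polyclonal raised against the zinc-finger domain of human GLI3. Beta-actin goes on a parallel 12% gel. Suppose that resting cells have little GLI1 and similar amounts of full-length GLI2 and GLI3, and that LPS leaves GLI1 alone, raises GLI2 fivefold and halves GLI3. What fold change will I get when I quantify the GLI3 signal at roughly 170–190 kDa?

The prediction depends on what your antibody sees. The zinc-finger domain is the most conserved part of the GLI family, roughly 90% identical between GLI2 and GLI3, so a polyclonal raised against it will probably bind both unless it has been cross-absorbed. GLI1 is scarce and smaller, so it matters little. Full-length GLI2, however, runs within your 170–190 kDa window, and even a 5% gel may not separate it cleanly from GLI3.

Very little cross-reaction is needed to mislead you. If GLI2 is detected with efficiency r relative to GLI3, equal starting amounts give a fold change of (0.5 + 5r)/(1 + r). The GLI3 decrease disappears at r = 0.125, while half efficiency gives 2.0 and equal efficiency gives 2.75. With such similar sequences, the upper part of that range is more plausible.

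I would therefore expect an apparent increase of roughly two- to threefold, even though GLI3 has halved. Actin normalisation will not correct this. Use an antibody against a divergent region of GLI3, check it against cells expressing GLI2 or GLI3 separately, and blot for GLI2 in parallel. A specific antibody should give about 0.5.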